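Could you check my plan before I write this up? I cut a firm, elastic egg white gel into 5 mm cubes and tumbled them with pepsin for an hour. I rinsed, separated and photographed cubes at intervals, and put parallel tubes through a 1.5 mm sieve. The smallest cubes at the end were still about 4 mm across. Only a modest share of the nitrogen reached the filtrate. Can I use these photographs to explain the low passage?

Yes, use them. Separating particles misleads when sticky fragments small enough to pass are held back as clumps, and then you need pictures of undisturbed digest. Each of your cubes remains well over twice the aperture, so it stays on the sieve whether or not it touches another.

Calculate d = 2√(area/π) and report the share of area in pieces above 1.5 mm. Alongside it, give passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. What passed is dissolved protein and fine debris from the cube surfaces.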